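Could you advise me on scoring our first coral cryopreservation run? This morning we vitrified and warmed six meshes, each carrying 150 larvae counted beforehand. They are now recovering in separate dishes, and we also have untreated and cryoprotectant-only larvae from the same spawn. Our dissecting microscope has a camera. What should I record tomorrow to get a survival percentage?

A swimmer in a warmed dish may be only part of a larva. Vitrified larvae can apparently break into pieces that swim and look normal, so even an exact starting count can leave recovery overstated two- or threefold.

Film at 24 hours and count only normally shaped bodies that travel forward. Then photograph about 100 of these, chosen without regard to size, and about 100 from each control. Use a stage micrometer and shallow wells holding up to 1 µl, with the meniscus flat.

Fit ellipses and calculate V = (4/3)πb²c, where b and c are half the long and short axes. Compare histograms and medians. A large drop from untreated volumes suggests breakage, unless the cryoprotectant-only group shrank similarly. Do this even if you count fewer than 150, because deaths can hide splitting.

Report 100 × swimmers/150 with the treated-to-untreated median volume ratio. If volumes fell, call the percentage swimmer yield, an upper bound on whole-larva survival. Size evidence comes from just one species, so let your own measurements decide.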